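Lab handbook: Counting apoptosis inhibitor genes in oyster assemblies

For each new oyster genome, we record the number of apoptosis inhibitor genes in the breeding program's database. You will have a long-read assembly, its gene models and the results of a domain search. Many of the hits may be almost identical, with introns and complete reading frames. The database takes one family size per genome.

1. Identify the repeated unit around near-identical copies by aligning their flanks outward until similarity ends. A large integrated DNA virus can contribute one host-like gene per insertion, introns included, which inflates a simple tally.
2. Search the unit's consensus with viral polymerase, capsid and envelope profiles, because repetition alone does not establish viral origin.
3. Divide its total nonoverlapping matched length in the assembly by its own length. A copy number near the gene count suggests that the unit explains the expansion.
4. Confirm each gene's position, since counts can agree by chance. Record genes inside viral units separately from oyster paralogs.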